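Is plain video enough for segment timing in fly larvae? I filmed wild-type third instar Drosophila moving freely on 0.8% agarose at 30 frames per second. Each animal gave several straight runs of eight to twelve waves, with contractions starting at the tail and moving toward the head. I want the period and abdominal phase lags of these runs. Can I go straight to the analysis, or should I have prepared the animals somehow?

You can analyze what you have. Special preparation matters for backward crawling, where spontaneous bouts are so rare and short that you would leave a floss filament tied around the thorax to sustain them. Your waves travel from tail to head, so this is forward crawling, and you already have plenty of consecutive cycles.

Take A7's dominant frequency f and report 1/f as the period, probably around one second. Read each segment's phase from its multitaper coherence with A7 at that frequency, after checking that the coherence is significant.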